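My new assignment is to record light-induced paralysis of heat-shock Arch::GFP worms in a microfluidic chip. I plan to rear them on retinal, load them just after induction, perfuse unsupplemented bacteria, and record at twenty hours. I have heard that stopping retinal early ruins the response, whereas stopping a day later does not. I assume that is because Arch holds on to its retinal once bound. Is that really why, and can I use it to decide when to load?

The usual approach is to feed retinal beforehand and treat the worms as ready, but that can cost the entire response. Animals withdrawn at induction or three hours later show no paralysis over the next two days. With uninterrupted feeding, about 90% respond by twelve hours. Those withdrawn at 24 hours still respond a day later. Checking GFP in the chip would not warn me, since the protein fluoresces without retinal.

My explanation is the front-runner, but I was treating an inference as a fact. Free retinal may be gone in roughly six hours, leaving newly made Arch empty, while protein that has already bound it stays loaded. Yet an extra day of eating might simply leave the worms with enough in reserve. Either would produce this pattern, so I cannot reason my way to loading at, say, eight hours. Nor should I assume that timings for one tagged line on plates carry over to my worms under perfusion.

Here is what I will do.

1. After heat shock, I will recover the worms on plates seeded with bacteria containing 500 µM retinal.
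2. I will leave them there for 24 hours, then load the chip and record promptly, certainly within a day, as the response fades over days two and three.
3. In the first run, I will divide one induced batch into about fifteen worms each for continuous retinal, no retinal and this delayed loading. All will be scored in the chip at the same time after induction.
4. If delayed loading does worse than continuous feeding, I will supply retinal for three hours and retest before suspecting the optics.

I am dropping immediate loading with plain food. Unless delayed loading matches the continuously fed group, retinal goes into the perfusate right up to the recording.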